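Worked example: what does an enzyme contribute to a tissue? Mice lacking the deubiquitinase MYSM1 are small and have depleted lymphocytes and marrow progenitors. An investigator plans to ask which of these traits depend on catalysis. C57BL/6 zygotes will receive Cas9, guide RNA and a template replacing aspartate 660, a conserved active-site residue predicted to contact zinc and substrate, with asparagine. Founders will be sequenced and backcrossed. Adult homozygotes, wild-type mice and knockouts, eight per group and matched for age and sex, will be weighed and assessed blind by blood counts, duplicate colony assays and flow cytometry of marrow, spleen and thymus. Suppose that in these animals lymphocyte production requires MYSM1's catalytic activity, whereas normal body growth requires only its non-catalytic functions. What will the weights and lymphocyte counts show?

Let's draw three rows on the board. Wild-type mice have both the protein and its activity, knockouts have neither, and our point mutants should have the protein without the activity. Our prediction depends on whether that third row is what we actually make.

Suppose the substitution destabilised MYSM1. We would then lose its non-catalytic functions too, and the mice would be small as well as lymphopenic. The idea deserves a look because the residue helps hold the zinc. However, the loss would have to be severe enough to leave too little protein for growth, and a modest reduction would probably be tolerated. Aspartate to asparagine preserves the side chain's size and much of its hydrogen bonding, and we are altering one active-site position in a large protein whose other domains are untouched. Such substitutions commonly disable an enzyme while leaving it folded. Wholesale loss is therefore the less likely outcome, and a blot of mutant tissue would check it easily.

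We can also ask the opposite question, which is whether enough activity might survive to support lymphocytes. These metalloproteases need a precisely positioned zinc to activate water, and removing the charge from a conserved ligand should cut turnover drastically. A trace of activity might soften the defect slightly, but it is unlikely to restore normal production.

Under the stated biology, we expect the D660N homozygotes to weigh about the same as matched wild-type mice, while the knockouts remain small. Their lymphocyte counts should be well below wild type and close to knockout levels, with reduced B and T cells and depleted lymphoid precursors in marrow and thymus. We should allow for the knockouts' smaller bodies when comparing total cells per organ. Normal weight alongside lymphopenia would itself show that the mutant protein is present and doing its non-catalytic job.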